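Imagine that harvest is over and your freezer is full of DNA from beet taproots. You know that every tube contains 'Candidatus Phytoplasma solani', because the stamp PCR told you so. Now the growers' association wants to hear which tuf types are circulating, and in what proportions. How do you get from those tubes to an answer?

The customary route is one nested tuf PCR and an HpaII digest, but nearly half your tubes may yield nothing usable. So change the primers. Take each weak or negative sample's original DNA through fusAF1/tufBR1, and follow with a semi-nested fusAF2/tufBR1 round. Most should now amplify, although experience is limited, so count how many do in your hands. Then cut all your products with HpaII and, in another tube, with TaiI, comparing against controls made with those same primers. Skip TaiI, and you will be calling tuf-d tuf-b.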